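An error bar covers only what was allowed to vary. Take vaccine testing in rabbits. You can reassay stored sera and recover the original antibody potency, yet a fresh cohort given the identical vaccine may give a different value. We don't know why. Reassaying could never have warned you, because the animals were always the same.

Now let's spend some computer time.

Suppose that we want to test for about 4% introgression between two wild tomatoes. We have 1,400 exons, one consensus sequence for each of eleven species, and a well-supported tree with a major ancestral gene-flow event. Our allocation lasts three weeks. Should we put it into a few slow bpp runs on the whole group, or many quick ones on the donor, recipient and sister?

Those quick runs are the stored sera, measured again and again. They would agree, and we'd announce a verdict that might belong only to those three species. The analogy can't tell us which way it would move. And whereas a concurrent comparator repairs the vaccine experiment, no single run repairs ours.

Here is the particular fact. With one sequence per species, a decisive result for a few percent can appear or vanish as you add species or model gene flow elsewhere. It's documented for one event, whose true status nobody knows.

So start with the whole group, splitting the loci into random halves. Allow several days per run, and time a pilot. Alongside, run a few triplets, and sets of five representing the ancestral event. Fit the fives and the eleven with and without that event. If the Bayes factor always exceeds 100, claim introgression. If the verdicts conflict, say that it's unresolved.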